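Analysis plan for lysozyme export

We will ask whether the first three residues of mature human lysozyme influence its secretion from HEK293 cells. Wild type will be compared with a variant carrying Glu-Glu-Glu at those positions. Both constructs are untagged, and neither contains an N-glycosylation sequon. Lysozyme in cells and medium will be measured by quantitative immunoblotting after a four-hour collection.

The constructs will be compared directly. Extra controls would be needed if the substitution lay between the cleavage site and a sequon. In Cab45 translated with semi-permeabilized human cells, that arrangement yields a cleaved protein without its glycan. The outcome is not uniform across labs, so such constructs call for a PNGase F check. Our proteins have no N-glycan to lose, and so require neither digestion nor asparagine substitutions.

For each independent transfection, we will load known fractions of lysate and medium on the same blot. We will use an antibody that recognizes a region away from the altered residues, and a dilution series will establish the linear range. A cytosolic marker in the medium will reveal cell lysis.

After subtracting background and correcting for the fractions loaded, we will calculate the secreted fraction as medium divided by the sum of medium and lysate. The primary result will be the paired difference between variant and wild type, with its 95% confidence interval, reported as the effect of replacing those three residues.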